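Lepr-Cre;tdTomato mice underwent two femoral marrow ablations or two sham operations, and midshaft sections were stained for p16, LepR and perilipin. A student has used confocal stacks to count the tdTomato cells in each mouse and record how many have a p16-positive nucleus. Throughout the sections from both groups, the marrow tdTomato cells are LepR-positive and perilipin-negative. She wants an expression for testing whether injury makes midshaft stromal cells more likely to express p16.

Divide p16-positive reporter cells by all reporter cells in each mouse, and compare that fraction between groups. The justification follows from how the counts are generated.

Cre leaves a permanent label, so reporter cells can include stroma (s), adipocytes (a) and other descendants (o). A type with N cells and a positive rate r contributes N × r positives. The pooled fraction is therefore:

F = (Ns × rs + Na × ra + No × ro) / (Ns + Na + No).

When repeated injury turns stroma into fat, Na grows. If adipocytes are positive more often than the other cells, F rises even though rs stays fixed. Such marrow requires a separate rate for each cell type.

Here, however, the reporter cells in both groups all express LepR and lack perilipin. Both Na and No are zero, which leaves:

F = (Ns × rs) / Ns = rs.

The ordinary fraction is already the stromal rate. With mice as replicates, a higher F after injury supports more frequent p16 expression in midshaft stroma.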